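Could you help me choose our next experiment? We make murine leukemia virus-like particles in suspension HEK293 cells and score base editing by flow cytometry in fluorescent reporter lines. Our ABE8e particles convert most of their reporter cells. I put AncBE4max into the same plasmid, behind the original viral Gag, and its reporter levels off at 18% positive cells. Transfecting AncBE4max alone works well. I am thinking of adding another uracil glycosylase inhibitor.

A cell turns fluorescent only if particles bring it enough editor. Helper Gag-Pol makes particles with or without cargo, so poorly filled ones could saturate uptake and flatten your curve. Because Gag and editor are translated together, the viral Gag codons can restrict supply. Your transfection control lacks Gag, and ABE8e may be fast enough to hide a shortage.

Test packaging before adding an inhibitor. Order the fusion's Gag with human-optimized codons and identical amino acids, leaving the rest of the fusion and the helper alone. Produce both versions side by side, measure Cas9 and p30 by ELISA, and divide Cas9 by p30 to compare loading. Run both dose curves on the cytometer, then compare several genomic sites at equal p30.

If loading and editing both improve, supply was limiting. If loading stays flat, check fusion expression and titrate fusion against helper. If only loading improves, investigate uracil repair, guide loading, cargo release and the deaminase. Cargo may roughly double, but the evidence is narrow, so let your own preparations decide.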